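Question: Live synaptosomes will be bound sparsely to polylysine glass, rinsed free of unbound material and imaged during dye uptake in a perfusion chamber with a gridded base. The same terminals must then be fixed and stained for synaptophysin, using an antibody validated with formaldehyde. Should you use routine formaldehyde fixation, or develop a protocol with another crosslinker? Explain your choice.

Model answer: Finding the same terminals again might seem the chief difficulty, but the grid provides their coordinates.

The plan does expose small particles to a crosslinker and then treat each spot as an individual. Wherever reactive particles collide, they may join into objects that never existed in life. Formaldehyde has this effect on synaptosomes in suspension, even with chilling and glycine, probably because it is incompletely quenched. A suspension would therefore call for EGS fixation followed by attachment to charged glass.

Here the order of operations removes the collisions. The terminals are anchored apart before any fixative arrives, and the unbound ones have been washed away. Fixation has no free particles to join, so changing the chemistry would prevent nothing and would require validating the antibody again. Fix on the glass with formaldehyde, stain as usual, and return to the recorded positions.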